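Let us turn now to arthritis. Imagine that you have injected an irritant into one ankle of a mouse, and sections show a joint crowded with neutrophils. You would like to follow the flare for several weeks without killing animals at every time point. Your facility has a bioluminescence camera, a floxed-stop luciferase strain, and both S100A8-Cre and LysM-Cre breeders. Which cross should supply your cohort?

Pilot both crosses, and take the one that best separates the inflamed ankle from its partner in the living mouse. You will be tempted to pick S100A8-Cre for its neutrophil specificity. But the camera also sees surrounding tissue, and exposed skin can glow in that line before anything is injected. In uveitis, it can miss an eye full of neutrophils, while the broader LysM-Cre gives usable contrast. That ranking rests on little evidence, masking by skin is unproven, and joints may behave differently.

So image at baseline and during the flare, include sham injections, and hold the luciferin batch and timing constant. At each session, subtract the opposite ankle's flux from the inflamed ankle's flux, then divide by flux from a fixed patch of fur. Background changes from day to day, which makes simple fold change misleading.

Your score should rise above baseline and sham values and track flow cytometry. If it stays flat, image the joints with the skin removed. Contrast that emerges only then points toward masking. And if LysM-Cre wins, measure the neutrophil fraction separately.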